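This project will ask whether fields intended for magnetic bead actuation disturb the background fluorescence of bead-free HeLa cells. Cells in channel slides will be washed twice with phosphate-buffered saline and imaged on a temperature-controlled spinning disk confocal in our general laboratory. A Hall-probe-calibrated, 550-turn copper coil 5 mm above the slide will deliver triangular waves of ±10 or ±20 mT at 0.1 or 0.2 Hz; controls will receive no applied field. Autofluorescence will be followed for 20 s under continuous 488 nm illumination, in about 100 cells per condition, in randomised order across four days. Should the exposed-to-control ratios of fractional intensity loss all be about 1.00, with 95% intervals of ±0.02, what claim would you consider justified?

The design compares fractional fluorescence loss with and without an applied field. Using fractional loss allows for differences in starting brightness, temperature control limits thermal drift, and randomising the order over four days keeps changes in the laser or cultures from consistently favouring one condition. Each 20 s recording covers two or four full field cycles.

Since the work is done in a general laboratory, it is reasonable to ask whether the controls are really unexposed. For stray fields to erase the contrast, they would have to approach the applied field in size or already saturate any response. The Earth's field is roughly 0.05 mT, and fields from nearby motors and power supplies are typically of the order of microtesla to tens of microtesla at the stage. The applied peaks of 10 and 20 mT are hundreds of times larger, and the most plausible mechanism, radical pair chemistry in flavins, responds over a range of millitesla and would be far from saturated at ambient levels. Both groups also experience the same background on the same microscope. The practical question is whether switching on the coil changes anything in an ordinary laboratory, so ambient conditions are the appropriate control, and shielding is unnecessary.

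The proposed intervals are narrow enough to make a null result informative. A ratio of 1.00 ± 0.02 means that if controls lost, for example, 30% of their intensity, exposed cells would be estimated to lose between about 29.4% and 30.6%.

The justified claim is that triangular fields of ±10 or ±20 mT at 0.1 or 0.2 Hz caused no detectable change in autofluorescence loss in bead-free HeLa cells over 20 s under these imaging conditions, with any effect limited to about 2% of the control loss.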